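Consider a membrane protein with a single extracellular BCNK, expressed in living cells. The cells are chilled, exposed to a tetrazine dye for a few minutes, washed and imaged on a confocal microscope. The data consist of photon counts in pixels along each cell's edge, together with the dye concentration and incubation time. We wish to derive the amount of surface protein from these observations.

Suppose the focus contains R proteins, of which a fraction f carries dye. With molecular brightness B and pixel dwell time τ, the mean count is

C(dye) = fRB(dye)τ.

This channel therefore reveals only the product fR. Substituting f = 1 − exp(−k[dye]t) assumes that every site reacts at the solution rate. On cells, however, a burst lasting 1-2 minutes yields to a much slower rise. Five minutes on ice at 1.6 µM leaves f near 0.2, so assuming completion understates R about fivefold. Raising time, temperature or concentration offers shrinking gains, and higher concentrations can hurt cells.

We need a second equation. A cytoplasmic eGFP fusion, about 80% fluorescent, gives

C(eGFP) = 0.8RB(eGFP)τ.

Solving within the same membrane mask yields

R = C(eGFP)/[0.8B(eGFP)τ],

f = 0.8C(dye)B(eGFP)/[C(eGFP)B(dye)].

Obtain each B as count rate divided by particle number from solution fluorescence correlation spectroscopy at identical settings. Because tetrazine quenches, pretreat the dye standard with 500-fold excess BCNK for 30 minutes.

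Evidence for low f is limited and mixed across laboratories, so solve for it in your own system.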